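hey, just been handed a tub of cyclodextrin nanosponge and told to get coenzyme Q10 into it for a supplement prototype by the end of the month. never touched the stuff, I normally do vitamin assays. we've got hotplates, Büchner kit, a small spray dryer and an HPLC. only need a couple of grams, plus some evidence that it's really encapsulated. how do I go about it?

I'd load it from ethanol by evaporation, aiming for 10% Q10, since it barely dissolves in water and needs to be dissolved to enter the polymer. First check that a pinch of your nanosponge stays a powder in ethanol, as some types turn sticky. A spray dryer would lose much of such a small batch. Work in dim light, because Q10 is light sensitive.

1. Dissolve 0.3 g Q10 in about 100 mL absolute ethanol at 40 °C, adding more if needed.
2. Add 2.7 g dry nanosponge and stir, covered, overnight.
3. Evaporate slowly in a fume hood, stirring at 40 °C (Q10 melts near 50 °C). Dry to constant weight and sieve.
4. Mix the same proportions dry as a control.
5. Extract 20 mg portions with warm ethanol and sonication until no more comes out. Assay on C18 at 275 nm with methanol/ethanol to get total loading.
6. Briefly rinse both powders with cold hexane on the Büchner and assay the washings. Much less washing off your product than the control supports encapsulation.

For stronger evidence, send both powders and pure Q10 for DSC or powder XRD, booking now. Crystalline Q10 peaks should shrink or vanish in your product, though that alone doesn't prove it sits in the cavities.

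If most washes off, retry at 5%, or stir 50 mg nanosponge with 100 mg Q10, fully dissolved in ethanol, for 48 hours and filter, so the excess leaves in the liquid. Uptake varies, so dry and assay that before scaling up. Otherwise, knead with gamma cyclodextrin and water, an established supplement route. Check your tub's food status before anyone tastes it, as nanosponges are generally research materials.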